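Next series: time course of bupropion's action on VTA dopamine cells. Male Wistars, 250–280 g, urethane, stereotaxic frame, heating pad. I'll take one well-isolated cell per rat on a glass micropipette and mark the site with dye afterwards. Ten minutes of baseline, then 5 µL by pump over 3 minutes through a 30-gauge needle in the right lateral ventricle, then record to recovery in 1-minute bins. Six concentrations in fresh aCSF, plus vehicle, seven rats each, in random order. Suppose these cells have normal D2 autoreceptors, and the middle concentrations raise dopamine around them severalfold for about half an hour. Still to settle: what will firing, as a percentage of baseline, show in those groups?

Firing should fall clearly below 100% of baseline in the middle groups, then recover as dopamine clears. Expect the decline to start during the infusion or within several minutes of it, stay down for roughly the half hour that dopamine is raised, and return gradually. The higher of these concentrations should give deeper and probably longer inhibition. A drop of some tens of percent is a reasonable guess, but the exact depth has to come from the recordings.

Bupropion blocks dopamine uptake, so dopamine released from cell bodies and dendrites accumulates. It activates D2 autoreceptors, which open GIRK potassium channels and hyperpolarise the cell, reducing spike rate and usually bursting.

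Could the 5 µL itself shift firing through pressure or tissue movement? It is only about 2% of a rat's few hundred microlitres of CSF, and 1.7 µL per minute is roughly comparable to normal CSF production. The fluid is fresh aCSF, delivered several millimetres from the recording site. Any disturbance should be small and brief, and the vehicle rats receive the same volume at the same rate, so it cannot account for a sustained, concentration-dependent difference from them. Vehicle should stay near 100%.

For analysis, normalise each cell to its own ten-minute baseline and plot group means against vehicle in 1-minute bins, with seven rats per group. Summarise each rat by maximum inhibition, time to that maximum and time to recovery.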